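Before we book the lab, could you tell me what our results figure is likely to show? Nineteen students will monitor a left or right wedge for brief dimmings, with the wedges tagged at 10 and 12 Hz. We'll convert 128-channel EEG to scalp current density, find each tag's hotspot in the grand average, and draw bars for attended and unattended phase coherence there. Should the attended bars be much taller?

Those bars reduce a map to its brightest spot, and then ask that spot to display a difference. An average over conditions tells you where they are jointly strong, which needn't be where they disagree. If one condition reaches farther than the other, they may match at the centre and part company at the fringe.

Your hotspots should be contralateral to the wedges. The attended bars may be taller, since gain at those sites does occur. But attention's effect on coherence, and on power, can lie ipsilateral to the stimulus, so you could get nearly equal bars from students who are attending perfectly well. A wider attended response is one possible explanation, though it remains conjecture, and I can't give you a figure for how much the hotspot would miss. Using the grand average doesn't remove the risk.

I'd make the figure three maps per wedge, showing attended, unattended and their difference, and support it with a cluster-based permutation test on every electrode. Use about seven neighbours each, making sure that left and right connect. Keep paired t-values with p < .05 and total the adjoining ones of the same sign. Randomly reverse the signs of students' entire difference maps at least 1,000 times, recording the greatest absolute total each time. Use that distribution to obtain cluster p-values, correct for the two tags, and mark the surviving clusters on the difference maps, in whichever hemisphere they lie.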